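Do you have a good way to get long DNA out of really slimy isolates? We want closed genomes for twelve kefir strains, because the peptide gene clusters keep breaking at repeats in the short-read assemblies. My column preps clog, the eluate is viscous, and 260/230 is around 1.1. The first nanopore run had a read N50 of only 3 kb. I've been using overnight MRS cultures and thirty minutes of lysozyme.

I'd drop the columns, wash away the slime before lysis, and use a gentle salt and CTAB extraction. Exopolysaccharide probably explains the clogging and much of the low 260/230, while old, lysozyme-resistant cells and shearing would account for the short reads.

Harvest 10 to 20 mL at an OD600 of about 0.5 to 0.8, avoiding sucrose in the medium because it feeds dextran production. For stubborn strains, add 1% glycine during growth to weaken the wall. Wash two or three times in 1 M NaCl, discarding the slimy layer, then once in TE. Resuspend in 1 mL of TE with 20 mg/mL lysozyme and 100 to 200 U/mL mutanolysin for one to two hours at 37°C. Add RNase A, then 1% SDS and 0.2 mg/mL proteinase K, and hold at 55°C for an hour. If it doesn't clear, extend the enzyme step next time.

Bring the lysate to at least 0.7 M NaCl before adding CTAB to 1%, since DNA precipitates with CTAB in low salt. Heat for ten minutes at 65°C and extract with chloroform and isoamyl alcohol until the interface is clean. Add 0.6 volumes of isopropanol and spool the DNA, which leaves more polysaccharide behind than spinning. Wash in 70% ethanol and dissolve overnight in 10 mM Tris, pH 8, using wide-bore tips and no vortexing. If you prefer a kit, Nanobind or gravity-flow Genomic-tips work well after the same washes and enzymes.

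Try your two slimiest strains first. Aim for a 260/230 near 2, reasonable Qubit and NanoDrop agreement, and DNA mostly above 30 kb. Run your old prep alongside on a gel: if it's already long, suspect contaminants or library preparation.

Use ligation-based native barcoding with Long Fragment Buffer. A read N50 of 15 to 20 kb at 50 to 100x coverage should close most strains. Size selection helps if short fragments persist, but keep some unselected DNA, because bacteriocin clusters often sit on plasmids it can remove.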